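To learn which bacteria live on chilled meat, microbiologists can amplify and count copies of a gene called gyrB. In many species, the reaction mostly picks up a related gene, parE. Filtering out those sequences looks rigorous, yet it undercounts those species. A sensible rule about what to ignore can erase most of the evidence.

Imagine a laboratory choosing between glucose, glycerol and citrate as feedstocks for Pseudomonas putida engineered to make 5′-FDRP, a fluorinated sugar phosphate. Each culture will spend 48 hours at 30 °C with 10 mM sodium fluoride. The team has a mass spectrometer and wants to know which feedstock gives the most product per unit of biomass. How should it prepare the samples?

This team must also decide what to leave out. Excluding material that holds the target lowers every total, and uneven losses can reorder a comparison. Harvesting only cells would treat the broth like the parE sequences, and could eliminate the best feedstock.

Surprisingly for a charged molecule, 5′-FDRP lies mostly outside these bacteria. Their normal growth conceals membrane damage associated with fluoride, although an exporter might also be responsible. The team should treat the broth as the likely main pool and calibrate there for submicromolar levels. It should measure broth, cell wash and pellet, multiply each concentration by its volume, and correct for recovery of a known spike. The sum, divided by dry cell weight, is the figure to compare.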